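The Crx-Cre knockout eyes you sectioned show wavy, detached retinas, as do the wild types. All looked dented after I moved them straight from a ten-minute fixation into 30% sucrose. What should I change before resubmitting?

Your eyes most likely collapsed osmotically because they were underfixed. Ten minutes leaves an intact eye soft, and 30% sucrose draws water out faster than sugar can enter, buckling the wall and pulling the retina off the pigment epithelium. The matching damage in wild types points to processing.

Enucleate gently, puncture the cornea, and place the eye in fresh 4% paraformaldehyde in PBS. After ten minutes, remove the cornea, then fix for another 30 to 60 minutes at room temperature. Ease out the lens without tugging on the retina, and wash three times in PBS.

Take the eyecups through 10% and 20% sucrose for about an hour each, or until they sink, then 30% overnight at 4°C. Give them 30 minutes in equal parts 30% sucrose and OCT, transfer to OCT, clear any bubbles from the cup, and freeze in isopentane chilled on dry ice.

If the short fixation protects a sensitive epitope, remove the cornea and lens first, fix for 15 to 20 minutes, and keep the graded sucrose. If you mainly need layer measurements, fix the other eye overnight in Davidson's fixative for paraffin sections, which usually keeps the retina well attached.

Try two or three wild-type eyes before using more knockouts, checking their shape at each step. Dents before fixation mean squeezing during removal, while dents in sucrose call for longer fixation or smaller steps. If the cups stay round but the sections still show detachment, suspect lens removal or cutting. Test your antibodies on this pilot too.

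Keep the existing blocks for antibody trials, but don't use them to measure thickness or outer segment length.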